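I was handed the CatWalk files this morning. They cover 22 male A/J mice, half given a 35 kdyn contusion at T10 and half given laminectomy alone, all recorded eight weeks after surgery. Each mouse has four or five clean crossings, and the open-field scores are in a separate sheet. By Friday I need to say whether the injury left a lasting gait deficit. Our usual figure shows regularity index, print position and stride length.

The strain changes my plan. Healthy A/J mice already have regularity near 50%, abnormal print positions and short strides, so our usual figure could hide an injury. I'll make girdle support primary: 100 × time on only both forepaws or only both hindpaws / total time analyzed. Four-paw support comes second. Both can reveal redistributed weight when step order is already irregular. I'll average crossings within each mouse and test two-sided against our own shams. This ranking rests on thin evidence, so I'll check it against the open-field scores and adjust for speed.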